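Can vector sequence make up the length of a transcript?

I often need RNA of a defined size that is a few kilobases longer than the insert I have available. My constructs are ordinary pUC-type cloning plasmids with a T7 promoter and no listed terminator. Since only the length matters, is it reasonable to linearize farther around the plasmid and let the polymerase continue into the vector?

Best answer: A pUC-type replication origin can itself terminate T7 transcription, so crossing it may leave about half your molecules short, however clean the digest. Measure downstream from the transcription start to where the origin begins, and end your template within that distance. If you need more length, clone extra DNA ahead of the origin or switch to a template without one. The fraction that stops is not established for all origins, orientations or conditions, and new DNA may also contain stops, so check a DNase-treated sample on a denaturing gel.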